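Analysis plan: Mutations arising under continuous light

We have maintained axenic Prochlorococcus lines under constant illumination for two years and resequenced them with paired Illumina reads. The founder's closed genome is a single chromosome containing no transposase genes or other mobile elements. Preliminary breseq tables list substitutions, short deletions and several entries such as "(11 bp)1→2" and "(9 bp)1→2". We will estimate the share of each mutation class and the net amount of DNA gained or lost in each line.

The founder has no mobile elements, and the axenic cultures contain no other organism that could donate one. This determines how we will read the short duplications. In a genome with active insertion sequences, such an entry may be the only reported trace of a kilobase-scale insertion, because breseq can list the duplicated target and leave out the element. Our lines have nothing to transpose, so we will take the entries literally.

After ordinary checks of coverage and read support, we will remove variants already present in the founder. Each remaining duplication will count as one small insertion. Within coding sequence, an 11 bp gain will be annotated as a frameshift and a 9 bp gain as an in-frame change, subject to translation of the junction.

For each line, a class's share will be its event count divided by the total event count. Net DNA change will be inserted bases minus deleted bases, with each duplication contributing one repeat length. No additional PCR screen is planned for these sites.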